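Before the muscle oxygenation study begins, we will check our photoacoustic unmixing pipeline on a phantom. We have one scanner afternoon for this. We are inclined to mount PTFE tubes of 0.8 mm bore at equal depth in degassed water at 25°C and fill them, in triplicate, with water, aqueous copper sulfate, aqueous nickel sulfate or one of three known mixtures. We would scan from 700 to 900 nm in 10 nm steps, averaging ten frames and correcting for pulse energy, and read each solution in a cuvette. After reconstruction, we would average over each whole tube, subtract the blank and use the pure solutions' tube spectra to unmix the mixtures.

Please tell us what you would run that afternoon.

The geometry looks sound. Water absorbs more toward 900 nm, but tubes at equal depth share that filtering, and the measured reference spectra include it. The blank should reveal any PTFE background, and the two sulfates should absorb nearly additively, which the cuvette readings will confirm.

My concern is the unstated concentrations. A brighter tube can mean more absorber, but it can also mean more efficient conversion of heat into pressure, and dissolved sulfates raise that efficiency above water's. Nickel absorbs roughly five times more weakly than copper, so an optically comparable nickel stock contains much more salt. Each pure reference then carries its own gain, whereas both salts in a mixture share one. If nickel's gain were 20% higher, an equal mixture would unmix as about 55% copper with an excellent fit. Triplicates would agree, and a correct pipeline would appear biased.

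Strong solutions could also shade the tube interior. At 0.5 M, copper sulfate absorbs about two thirds of the light crossing this bore at its peak, flattening its spectrum in a way that whole-tube averaging cannot undo. I am confident of the direction of both effects, though less so of their size. Fortunately, the planned cuvette readings can separate them, since conversion efficiency scales the whole spectrum while shading changes its shape.

I would run the planned scan using modest stocks, about 0.05 M copper and 0.25 M nickel, mixed 1:3, 1:1 and 3:1, which keeps light loss across the bore near 10%. Before unmixing, divide each pure tube spectrum by its cuvette spectrum and compare the two resulting curves. A constant factor between them is the relative gain and should be divided out of the references, while a wavelength-dependent mismatch points to shading or uneven illumination. Errors in the recovered fractions can fairly be charged to the pipeline once those curves agree.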